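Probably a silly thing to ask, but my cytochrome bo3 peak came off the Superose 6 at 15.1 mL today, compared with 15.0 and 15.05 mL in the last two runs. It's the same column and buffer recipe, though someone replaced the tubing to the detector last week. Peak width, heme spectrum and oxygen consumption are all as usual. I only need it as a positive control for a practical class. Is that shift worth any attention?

No, that shift needs no attention, and the prep is fine to use for your class. On a standard 24 mL Superose 6 column, 0.05 to 0.1 mL is within ordinary run-to-run variation, and your previous two runs already differed by 0.05 mL.

The new tubing could also account for it, since a slightly longer or wider piece adds volume before the detector. Aggregation would move the protein earlier or add a void peak, while your normal peak width, heme spectrum and oxygen consumption all indicate intact, active enzyme. There's no reason to rerun it or recalibrate the column for this.

Note the tubing change in the instrument log, pool the peak as usual and store it in single-use aliquots, so that each class gets enzyme that has been thawed only once.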